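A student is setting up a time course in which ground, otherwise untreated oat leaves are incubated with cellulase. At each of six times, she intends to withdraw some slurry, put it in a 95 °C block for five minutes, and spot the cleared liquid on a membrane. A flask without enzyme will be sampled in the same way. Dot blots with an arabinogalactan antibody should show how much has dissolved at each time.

**1. Why might her dots understate release?**

Brief heating can remove much of the soluble arabinogalactan signal, probably because attached proteins precipitate. Her control loses signal too, disguising the problem.

**2. How should she handle each sample?**

She should ice it for five minutes, centrifuge and filter it cold, and snap-freeze it until spotting. Clearing it and then heating is unlikely to help, since dissolved proteins can still precipitate.

**3. When could she use the block?**

Evidence is sparse, so she must first blot heated and unheated enzyme-free replicates and find that they agree.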